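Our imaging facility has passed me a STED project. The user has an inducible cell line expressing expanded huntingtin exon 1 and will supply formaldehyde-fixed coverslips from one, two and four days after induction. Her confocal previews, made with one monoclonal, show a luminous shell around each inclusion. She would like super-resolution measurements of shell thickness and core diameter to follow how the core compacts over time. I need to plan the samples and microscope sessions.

STED will locate bound antibody more precisely, but it cannot tell me why none is bound in the middle. With huntingtin, a shell seen with one clone may be a solid body with another, even within the proline-rich domain. I could spend days measuring where one epitope is available and mislabel it compaction. The staining therefore comes before the optics.

First I need her antibody's binding site. A shell would be typical for the C-terminus or the mixed segment lying between the proline runs. Antibodies to the pure runs are the ones that can stain inside.

The essential sample is then a two-color preparation combining a shell antibody with a proline-run antibody from another species, using secondaries suited to STED. It gets no retrieval, because that could shift the patterns I am comparing. Parental cells without the construct will show background.

I will pilot a few proline-run clones on her own line. Sharing an epitope does not guarantee matching behavior, and a blank from one would not close the question.

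At each time point I will select inclusions from both colors, since either antibody may miss some. I will take paired line profiles through the central plane and log a call of ringed, filled or unlabeled for each color.

If the second color fills the shell, IgG is unlikely to be generally shut out. I will report the dimensions as zones of differing epitope availability and name the clones. If all antibodies stay at the edge, I still cannot choose among restricted entry, masking and loss of the epitope. In neither case will I convert brightness into density, as two-armed binding to closely spaced sites probably boosts the proline signal.

What is known rests on largely qualitative images of overexpressing HEK293 cells and one mouse model. Penetration could still be limiting in her preparation, so the pilot gets the first booking.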